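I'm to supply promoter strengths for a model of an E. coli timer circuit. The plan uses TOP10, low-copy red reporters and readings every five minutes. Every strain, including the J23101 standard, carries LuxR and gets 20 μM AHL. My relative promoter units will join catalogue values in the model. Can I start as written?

My unit of measurement sits inside the treatment. If the treatment moves it, all my numbers move the other way. I remember this from yeast binding maps, where a mutation can strengthen the free-enzyme control and make a protein seem to have left DNA that it still occupies.

J23101 is my equivalent, except that the danger is a fall. My promoters would look too strong beside the catalogue's, and the model's timing would be wrong.

LuxR plus AHL can repress J23101, at this dose enough for roughly fourfold inflation. I can't borrow that as a correction, so I'll add a LuxR-bearing reference given solvent alone and divide everything by its exponential-phase synthesis rate. The fully matched culture stays only to show how much repression I have.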